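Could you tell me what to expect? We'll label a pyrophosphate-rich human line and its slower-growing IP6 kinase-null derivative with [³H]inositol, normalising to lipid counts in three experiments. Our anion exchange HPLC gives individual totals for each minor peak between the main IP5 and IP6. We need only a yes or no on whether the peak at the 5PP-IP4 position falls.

Most people would worry that slower growth means less label, but your lipid normalisation covers that. A subtler issue is that a peak can contain several compounds, overstating the one you expect. Bovine light chains hide inside an antibody fragment's size-exclusion peak in just that way.

Your peak probably has a passenger too, since an unidentified remnant survives complete kinase loss. That would distort an absolute amount, but you're asking only whether the peak falls, and a fall that stops above baseline is still a fall. The earlier minor IP5 peak, which rises, already gets its own total.

Expect a yes, probably a strong one, and compare the normalised counts exactly as planned.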